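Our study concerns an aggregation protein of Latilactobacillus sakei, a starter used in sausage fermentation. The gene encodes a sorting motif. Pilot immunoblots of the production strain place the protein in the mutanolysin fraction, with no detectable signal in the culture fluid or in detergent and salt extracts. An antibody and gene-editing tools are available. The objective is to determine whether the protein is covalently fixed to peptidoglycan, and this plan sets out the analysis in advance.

The primary comparison will be between the parent and a derivative with no sortase genes, across all fractions. The pilot cannot meet the objective, because non-covalent retention can reproduce its whole profile in the absence of sortase. The frequency of such mimicry has not been established, so we will test this protein directly.

Samples will comprise culture fluid and separate cell treatments with buffer, 0.5% SDS (90 minutes, 25 °C), 1 M LiCl (one hour, 42 °C), and mutanolysin in 0.5 M sucrose plus protease inhibitors. Loading will be equalized on the product of optical density and culture volume. Blots will be accepted only if a target-deletion strain lacks the band and the washes extract a known non-covalently bound protein.

Displacement into the derivative's culture fluid or washes will be reported as sortase-dependent anchoring, regardless of residual digest signal. Matching profiles will be reported as tight wall association with the linkage unresolved, and will trigger testing of purified walls after boiling in SDS. We will call the bond directly demonstrated only if mass spectrometry identifies the peptidoglycan-linked peptide.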